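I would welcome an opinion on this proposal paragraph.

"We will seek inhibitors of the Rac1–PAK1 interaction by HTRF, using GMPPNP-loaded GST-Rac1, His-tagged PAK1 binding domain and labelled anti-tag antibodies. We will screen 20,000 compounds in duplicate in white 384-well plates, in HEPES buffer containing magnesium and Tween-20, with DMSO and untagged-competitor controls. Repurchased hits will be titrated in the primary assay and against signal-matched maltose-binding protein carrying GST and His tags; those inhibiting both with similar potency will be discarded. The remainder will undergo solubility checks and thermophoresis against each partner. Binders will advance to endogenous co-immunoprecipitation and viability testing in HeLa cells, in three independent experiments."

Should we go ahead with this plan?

The HTRF signal depends on a chain running from one antibody through its tag, across the Rac1–PAK1 interface, and on to the second tag and antibody. A compound could dim it by breaking any link, quenching the donor or absorbing the emitted light. The doubly tagged maltose-binding protein retains the tags, antibodies and dyes while omitting the interface, so it should expose those artefacts. Matching its signal and comparing potencies also protects us from discarding a real inhibitor that interferes only at higher concentrations.

Next we can ask whether Rac1 stays active. GMPPNP resists hydrolysis, magnesium helps retain it, and a decaying complex would show up as a shrinking window between the DMSO and competitor controls. A chelator at typical screening concentrations is unlikely to exhaust the usual millimolar magnesium. A compound that displaces nucleotide could pass, but it would still be inhibiting the interaction, and the proposal does not claim a particular binding site.

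The compounds themselves could degrade, precipitate or aggregate. Repurchasing addresses deteriorated library stocks, while Tween-20 and solubility checks reduce the other two risks. Thermophoresis then asks for binding by a different physical method, and testing both partners avoids losing PAK1 binders. A compound that merely binds a tag is unlikely to have inhibited selectively in the earlier steps.

In cells, a compound may enter poorly or dissociate after lysis, so a negative co-immunoprecipitation would not disprove binding. Lysis also dilutes both proteins, however, which limits reassociation, and we would still have the biochemical evidence. Viability testing helps us recognize complexes lost simply because cells are dying.

I would go ahead as planned. The main routes to a false hit each meet a suitable check, and I am fairly confident that the remaining risk is the ordinary one of finding few potent, cell-active compounds against a protein interface.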